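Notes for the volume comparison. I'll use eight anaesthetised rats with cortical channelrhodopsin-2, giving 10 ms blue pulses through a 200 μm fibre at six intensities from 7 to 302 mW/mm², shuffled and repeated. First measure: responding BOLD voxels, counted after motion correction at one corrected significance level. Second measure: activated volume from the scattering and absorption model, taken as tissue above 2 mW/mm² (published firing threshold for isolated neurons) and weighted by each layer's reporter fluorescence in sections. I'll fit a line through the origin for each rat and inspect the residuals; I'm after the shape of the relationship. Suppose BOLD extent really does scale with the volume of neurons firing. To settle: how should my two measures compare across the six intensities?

Light spreads and scatters below the tip, so brighter pulses push the firing boundary outward. The modelled volume depends on the ratio of source intensity to threshold. What if the threshold in vivo isn't 2 mW/mm²? Over most of this range, volume grows roughly as a power of that ratio, so a twofold error multiplies the volumes by a similar factor. That changes the slope while largely preserving the shape, with some deviation at the dimmest setting, where volumes are tiny anyway.

The two measures should therefore rise roughly in proportion, giving each rat a line through the origin with little pattern in the residuals. Slopes needn't equal one or match between rats.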